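# Using anti-CD4 on rat spleen

## What goes wrong with a panel borrowed from mice?

In rat spleen, most marginal zone (MZ) B cells carry surface CD4, and nearly half stain as brightly as CD4 T cells. MZ B cells from C57BL/6 mice are negative. The rat signal is CD4 on the B cells themselves, not clone cross-reactivity or myeloid contamination. Whether they make it, and what it does there, is unknown.

A dump channel set to exclude CD4 T cells would therefore discard roughly half or more of the MZ B cells, leaving the dimmer ones. Counting all CD4-positive lymphocytes as T cells overestimates T cells. Expect magnetic or in vivo CD4 depletion to affect MZ B cells too, although this is a prediction from staining.

In sections, anti-CD4 stains MZ B cells, T cells, and red pulp monocytes and macrophages. Follicular B cells remain unstained.

## Where does this apply?

It holds in young adult LEW rats, with clone OX-35 in cytometry and W3/25 in sections. Expect it with clone OX-38 and in F344 rats too. It is not established for other strains, immunized rats or human cells. In C57BL/6 mice, the usual CD4 exclusion gate spares MZ B cells.

## How do I check my own cells?

A workable MZ gate is CD45RA-positive and HIS57-positive, or IgM-high and IgD-low. High CD1d alone is insufficient, because macrophages and dendritic cells are equally bright.

Stain unseparated splenocytes for CD4, CD45RA, HIS57 and TCR, using an isotype control and excluding doublets. If MZ B cells stain with your clone, avoid CD4 exclusion. If they are negative while T cells stain, try OX-35. If they remain negative, CD4 exclusion is probably safe for that material. If you cannot check, assume they carry CD4.

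## What should I do if they carry CD4?

Require CD3 or TCR staining when identifying CD4 T cells. For untouched B cells, first try replacing CD4 in cocktails and dump channels with CD3 or TCR for T cells and CD11b/c for myeloid cells.

Overall B-cell purity conceals selective loss, so calculate recovery separately for MZ and follicular cells, dividing each absolute output count by its input count. MZ recovery well below follicular recovery indicates selective loss.

If you must deplete with anti-CD4 in vivo, count both subsets in treated and control animals before attributing an effect to T cells. Otherwise, leave CD4 out of any removal step meant to preserve rat MZ B cells.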